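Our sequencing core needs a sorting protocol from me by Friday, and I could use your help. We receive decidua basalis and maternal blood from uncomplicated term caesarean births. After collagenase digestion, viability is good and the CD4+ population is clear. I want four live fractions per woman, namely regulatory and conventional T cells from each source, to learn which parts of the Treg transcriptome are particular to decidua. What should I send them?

Specify CD25-high CD26-low for decidual Tregs and a broad CD25-low/intermediate gate for decidual conventional cells, reserving CD25/CD127 gating for blood. Identical gates would seem fairer, but a share of decidual Tregs express CD127, and losing them could skew the profile you want to describe.

Send the core these instructions.

1. Include CD25, CD26 and CD127 alongside the markers for live CD4+ T cells. CD161 and CD73 are optional aids for recognising conventional cells.
2. View decidual cells on CD25 versus CD26. Draw the Treg gate around CD25-high CD26-low events, including those that are CD127-positive.
3. Leave an uncollected strip beneath it and gate CD25-low/intermediate cells, most of which should carry CD26.
4. Do not trim either decidual population by CD127, PD-1 or TIGIT. Both lineages raise PD-1 here, and PD-1-high FOXP3-negative cells look more like conventional effectors than a separate regulatory subset. A resting comparator would let activation masquerade as Treg identity.
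5. Split blood into CD25-high CD127-low Tregs and CD25-low CD127-positive conventional cells.
6. Before settling the boundaries, stain a reserved portion of the digest with the surface panel, then fix it and stain for FOXP3 and Helios. Show the double-positive cells on both the CD25/CD26 and CD25/CD127 plots.
7. Score each proposed gate using purity = double-positive cells inside / all cells inside, and recovery = double-positive cells inside / all double-positive CD4+ cells. Balance the two across several women, since a very pure gate can still miss many Tregs.
8. After sorting, repeat the intracellular stain on both fractions. Allow for roughly one cell in five in the decidual Treg tube not being double-positive when interpreting transcripts.

Experience elsewhere is mixed and the supporting data are few, so use step 7 to confirm the benefit in your hands. The reading of PD-1-high cells rests on expression data, and suppression by CD26-sorted decidual cells remains untested. Revalidate if your digestion changes.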